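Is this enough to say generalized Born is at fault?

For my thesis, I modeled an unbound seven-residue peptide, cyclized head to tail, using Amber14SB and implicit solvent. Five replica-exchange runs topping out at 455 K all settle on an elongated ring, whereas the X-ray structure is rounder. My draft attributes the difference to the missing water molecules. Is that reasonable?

Not yet. Five runs can share a trap when rounding out the ring requires neighboring ψ angles to switch at once. Rerun hotter, with the same solvent and force field, until those angles cross repeatedly both ways. If the elongated form dwindles at 300 K, sampling is implicated. Also test simulated tempering and Amber96 ψ parameters, one at a time. For your prediction, cluster equal samples from different protocols together, since they tend to share the native basin but not their errors. Until then, write that trapping is likely but unconfirmed.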